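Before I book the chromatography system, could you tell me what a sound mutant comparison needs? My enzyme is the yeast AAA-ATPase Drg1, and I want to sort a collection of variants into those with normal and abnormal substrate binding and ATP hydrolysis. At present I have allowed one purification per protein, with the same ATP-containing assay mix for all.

Purify every protein, wild type included, both without nucleotide and with 1 mM ADP in all buffers. That choice changes which Drg1 variants look abnormal, and ATP in your assay mix does not level things out. With ADP purification, an unresponsive variant can show binding and stimulation, while a seemingly normal one can show raised basal hydrolysis. Wild-type binding signal also falls, so compare only proteins prepared alike. Book twice the instrument time, sort the collection separately for each condition, and attach that condition to every classification.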